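A hasty reader of calcium imaging data would conclude that animals with lower propagation estimates have less excitable networks. Yet following only a few neurons through slow frames pushes that estimate down. I note the wider lesson: groups can differ in a score simply because another of its inputs differs.

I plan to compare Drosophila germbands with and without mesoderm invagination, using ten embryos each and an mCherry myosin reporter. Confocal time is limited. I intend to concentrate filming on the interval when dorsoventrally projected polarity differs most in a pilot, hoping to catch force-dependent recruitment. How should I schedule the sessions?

My chosen interval depends on a score with a second input, too. Junction alignment stands in for neuron count, so I might select the minutes when controls are best aligned and mistake their lead for recruitment. Neuron counts can be equalised by subsampling, whereas I can calculate angle out of my score.

Invagination can rotate myosin-rich junctions dorsoventrally, boosting the projection without recruiting anything. Since published results are mixed, I'll check orientations throughout the pilot, filming early extension in full and synchronising to its onset. I'll calculate each cell's unprojected second-harmonic amplitude before averaging, and track alignment separately. Only then will I choose a window, using amplitude and its rate of change.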